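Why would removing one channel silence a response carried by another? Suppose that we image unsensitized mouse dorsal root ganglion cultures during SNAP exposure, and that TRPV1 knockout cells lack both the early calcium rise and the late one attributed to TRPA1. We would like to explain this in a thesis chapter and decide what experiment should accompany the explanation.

The loss is real in this system, but its cause is unsettled. Start from what each manipulation changes.

Deletion removes TRPV1 current during the recording and throughout the cell's earlier life. A blocker removes only the first, and only as completely as it blocks. Late SNAP responses nearly vanish after deletion yet mostly survive a blocker, so the difference could lie in the cell's history or in leftover current. Continuing TRPV1 activity might sustain TRPA1 expression or function. Alternatively, calcium slipping through incompletely blocked TRPV1 might prime TRPA1 on the spot. TRPA1 is not simply absent, because mustard oil still activates many knockout cells.

It follows that the knockout needs a wildtype comparison with verified blockade. Give 1 µM BCTC three minutes before SNAP, and confirm that it abolishes capsaicin responses. Since labs working with different agonists reach different results, measure both amplitudes and responder numbers in your own cultures. Present the mechanisms as hypotheses, and report any loss that BCTC fails to reproduce as an effect of deletion.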